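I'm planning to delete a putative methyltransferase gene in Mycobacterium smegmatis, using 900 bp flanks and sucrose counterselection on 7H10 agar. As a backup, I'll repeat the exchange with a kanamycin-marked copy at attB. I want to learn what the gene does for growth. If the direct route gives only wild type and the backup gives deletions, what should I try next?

Notice that you would have asked about growth through a procedure that requires several other successes. Any such readout can come up blank while the property you care about is intact. Electron microscopists meet this when motor proteins coat a filament fully but wobble too much to give a strong diffraction signal.

Your mutant has to form, hold its own against wild-type siblings and withstand sucrose. The extra copy may help with any of these, so you could call the gene essential and abandon a healthy knockout.

Failing to isolate a mutant doesn't show that it can't grow, so try removing the backup. Transform the confirmed deletion strain with an empty hygromycin-marked attB vector, alongside an equal amount carrying the gene. Plate on hygromycin alone, wait for slow growers, and check kanamycin-sensitive colonies by PCR and Southern blot. Swaps with only the gene-carrying vector support essentiality, and very rare nulls need sequencing for suppressors. Comparable numbers mean that the gene is dispensable, and give you a null for growth curves.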